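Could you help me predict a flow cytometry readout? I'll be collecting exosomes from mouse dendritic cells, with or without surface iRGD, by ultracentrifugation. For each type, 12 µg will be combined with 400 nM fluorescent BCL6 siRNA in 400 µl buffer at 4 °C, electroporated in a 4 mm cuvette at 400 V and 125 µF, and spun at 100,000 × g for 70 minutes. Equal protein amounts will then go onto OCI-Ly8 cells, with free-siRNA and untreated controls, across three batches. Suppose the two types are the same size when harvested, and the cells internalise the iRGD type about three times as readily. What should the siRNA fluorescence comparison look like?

Electroporation briefly permeabilises exosome membranes, and the spin separates pelleted material from soluble siRNA. Cell fluorescence then depends on how much label accompanies the exosomes and how readily the cells take them up. iRGD increases uptake by binding integrins, whereas free siRNA enters cells poorly.

The pulse could fuse or aggregate some vesicles, but both types start at the same size and receive identical treatment, and a short surface peptide is unlikely to alter their response much. iRGD should also remain exposed on fused or clustered vesicles. Damage would have to be extensive or strongly unequal to erase a threefold advantage, and nothing here suggests that.

Expect the iRGD exosomes to give the highest fluorescence in all three batches, followed by unmodified exosomes, with free siRNA close to untreated cells. After subtracting autofluorescence, the difference between exosome types should be up to roughly threefold, with any nonspecific signal they share narrowing it. Compare median intensities, since the percentage of positive cells can saturate and understate the difference.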